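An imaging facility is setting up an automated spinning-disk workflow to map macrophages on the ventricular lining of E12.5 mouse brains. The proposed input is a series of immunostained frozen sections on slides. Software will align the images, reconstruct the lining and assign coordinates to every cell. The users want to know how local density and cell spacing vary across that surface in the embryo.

Use 500 µm vibratome slices, re-embed each in agarose, and only then immunostain, imaging away from the cuts. To see why, write the density at position x as:

Observed(x) = living(x) × retained fraction(x) + redeposited(x).

Surface macrophages lack surrounding tissue, so mounted cryosections both lose and redeposit them. Both terms are unknown and vary with position, which rules out simple rescaling. Covering the opened lumen with gel pushes retention toward one and redeposition toward zero, so observed density approaches living density. Evidence remains modest, so verify that reporter cells keep their coordinates through staining.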